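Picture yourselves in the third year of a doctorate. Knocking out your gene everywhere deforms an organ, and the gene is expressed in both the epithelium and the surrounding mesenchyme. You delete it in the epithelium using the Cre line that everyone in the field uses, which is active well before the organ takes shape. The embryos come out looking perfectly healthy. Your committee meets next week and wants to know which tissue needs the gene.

You will be tempted to answer "the mesenchyme." But you know when Cre appeared, and you do not know how much of your gene it removed. That depends on the particular driver and allele together. Delete nine alleles in ten, and 10–20% of cells still hold a working copy. If the product is secreted, those cells may cover for the rest.

So measure the loss first. Sort the epithelial cells while the organ is forming, or use a probe inside the floxed exon. A glowing reporter will not do, because it is a different locus. Next, bring in an independent epithelial driver, with Cre-only controls. Do not reject one for starting later, since it may reveal a phenotype that the standard line missed entirely. Examine structures built after it switches on, at several stages, and count the affected embryos.

This does not happen everywhere, and labs report mixed outcomes, so check deletion in your own cross. Tell your committee that you detected no defect in this genotype at these stages. Save "dispensable" until you have shown timely, near-complete loss.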